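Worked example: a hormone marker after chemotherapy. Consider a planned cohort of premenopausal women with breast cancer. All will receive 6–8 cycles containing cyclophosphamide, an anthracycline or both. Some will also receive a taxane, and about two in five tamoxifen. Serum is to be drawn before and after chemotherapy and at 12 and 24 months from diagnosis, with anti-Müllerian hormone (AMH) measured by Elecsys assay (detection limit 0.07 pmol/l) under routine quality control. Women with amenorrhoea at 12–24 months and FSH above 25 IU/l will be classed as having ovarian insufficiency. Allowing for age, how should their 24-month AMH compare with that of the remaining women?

AMH is made by the granulosa cells of small growing follicles, so its serum concentration reflects how many there are and, indirectly, the primordial reserve that supplies them. Chemotherapy destroys growing follicles, and AMH falls to very low levels in most women by the end of treatment. Cyclophosphamide also depletes the reserve itself. Where enough primordial follicles survive, new ones grow over the following months and AMH partly recovers. Where few survive, AMH stays low, periods cease, and FSH rises as feedback from oestradiol and inhibin is lost.

Since about two in five women will take tamoxifen, we might ask whether it could create or hide a difference. To do so, it would have to drive AMH to the detection limit in women with recovering ovaries, or raise it in women with almost no follicles. Tamoxifen modulates oestrogen receptors and neither destroys nor replenishes the reserve, so any shift in AMH should be small beside the severalfold or greater gap expected here. It can stop periods, but amenorrhoea alone does not meet the definition. It can also lower FSH, which might place a few affected women in the comparison group, narrowing the gap slightly without removing it.

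Older women start with fewer follicles and are more likely to develop insufficiency, so allowing for age will account for some of the difference. Women of the same age still vary widely in their surviving reserve, however.

At 24 months, AMH should therefore be markedly lower in the women with ovarian insufficiency, even after age adjustment. Most will be near or below 0.07 pmol/l. The remaining women will more often have measurable, partly recovered concentrations, although these will generally be well below their pretreatment values, with some overlap between the groups at the bottom of the range.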